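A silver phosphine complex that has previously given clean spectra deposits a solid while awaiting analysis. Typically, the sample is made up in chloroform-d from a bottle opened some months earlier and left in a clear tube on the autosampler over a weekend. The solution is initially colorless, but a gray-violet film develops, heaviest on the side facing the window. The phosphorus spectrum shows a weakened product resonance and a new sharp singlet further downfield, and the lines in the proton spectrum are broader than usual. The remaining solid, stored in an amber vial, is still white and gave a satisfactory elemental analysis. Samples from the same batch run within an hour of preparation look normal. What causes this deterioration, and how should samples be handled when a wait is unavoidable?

The likeliest cause is light-driven reduction to metallic silver, helped by old chloroform-d. Stored chloroform develops acid and phosgene, which attack the complex and can release silver chloride. This darkens to gray-violet in daylight, explaining the heavier film on the window side. The new singlet is probably phosphine oxide, while suspended particles and ligand exchange broaden the proton lines. Your bulk solid is fine.

When a wait is unavoidable:

1. Leave the sample dry for as long as possible. Weigh it into the tube, keep it dark, and add solvent just before the run.
2. Use fresh chloroform-d, passed through a short plug of dry basic alumina to remove acid. Dichloromethane-d₂ is better for long waits, and acetonitrile-d₃ is an alternative if you can accept some coordination to silver.
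3. Use an amber tube in the autosampler. Foil works for storage, but must come off before loading.
4. Prepare the solution under nitrogen with degassed solvent to limit oxidation. For more than overnight, use a J. Young tube if the autosampler accepts one.
5. Keep prepared solutions in the dark at about −20 °C, then warm them to room temperature and check for precipitate before running. Ask for a Monday slot rather than joining the weekend queue.

To see which factor matters most, leave four tubes for a weekend, using old and fresh solvent, each with one tube wrapped and one exposed. Damage in the wrapped tube of old solvent implicates the bottle, while damage in the exposed tube of fresh solvent shows that light is enough. If even the fresh, wrapped sample deteriorates, exclude air and change solvent, or stick to running within the hour. Spiking a spoiled sample with authentic phosphine oxide will check the singlet's identity.

Remake any spoiled samples, since filtering won't restore their composition. A little dilute nitric acid removes metallic silver from the tubes once all organic solvent is gone, and aqueous thiosulfate, used separately, removes silver chloride.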